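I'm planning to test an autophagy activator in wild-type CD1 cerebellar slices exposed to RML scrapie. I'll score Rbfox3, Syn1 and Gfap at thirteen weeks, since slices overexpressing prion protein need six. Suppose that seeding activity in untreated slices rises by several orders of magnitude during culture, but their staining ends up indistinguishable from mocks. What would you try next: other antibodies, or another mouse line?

The obvious worry is failed infection, but seeding activity rising that much would show that it had taken.

I'd look instead at how you chose when to stop. You have extrapolated from an unusually quick system, and whenever that is done, a response that hasn't arrived yet can be mistaken for one that never will. Biochemists meet this with a TANGO2-family protein that can take hours to give its heme-binding signal. Scanned straight after mixing, it seems to bind nothing.

Your day 91 staining is that early scan. Changing antibodies or mice could mean throwing away a working experiment before there is any damage for the activator to prevent.

Try a longer culture. Wild-type slices keep fairly close to the schedule of infected mice, so although prion load tops out around day 77, Rbfox3 and Syn1 loss shows only from about day 140. The evidence is slim, and I'd shorten that only on the strength of your own pilot. Don't rely on Gfap for advance warning. Healthy slices can last 168 days, so prepare for 24 weeks of dosing and concentrate replicates on days 140 and 168. Use day 168 to judge protection, once untreated infected slices have clearly lost signal against mocks of the same age.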